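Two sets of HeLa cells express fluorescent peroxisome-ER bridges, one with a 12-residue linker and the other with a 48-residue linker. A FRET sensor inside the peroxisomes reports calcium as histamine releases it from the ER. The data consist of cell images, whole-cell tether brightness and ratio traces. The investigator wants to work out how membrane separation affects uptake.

Start with what produces a rise, R, defined as peak minus baseline. It can depend on native contacts N, tether on peroxisomes T, organelle position P, gap G, contact extent E and cytosolic calcium C:

R = f(N, T, P, G, E, C).

Now T equals total expression multiplied by the fraction correctly targeted. A linker can change that fraction and also P. Fixing expression therefore leaves G confounded. Instead, compare cells overlapping in peroxisomal tether signal and peroxisome distance from the nucleus.

Next, high N can support uptake with either construct, concealing unequal rescue. Cross both bridges and a non-bridging control with control and ACBD5 siRNA, verify knockdown, and calculate for each independent transfection:

I = (R_long − R_short) in depleted cells − (R_long − R_short) in control cells.

Test mean I against zero. Inspect baselines and peaks too, since a lower baseline inflates R.

Finally, isolating G requires different gaps by electron microscopy, with T, P, E and C comparable. Otherwise, the result is a construct effect. Supporting evidence is limited, so pilot the design first.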